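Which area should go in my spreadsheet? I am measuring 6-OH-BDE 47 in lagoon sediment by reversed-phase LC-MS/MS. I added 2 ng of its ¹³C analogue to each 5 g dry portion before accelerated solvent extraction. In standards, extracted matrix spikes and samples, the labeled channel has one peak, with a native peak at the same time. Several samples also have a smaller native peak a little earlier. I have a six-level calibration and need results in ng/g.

A result that lumped both native peaks together would overstate your concentration by counting another compound as 6-OH-BDE 47. Integrate only the peak that coelutes with the label.

There is a case where an earlier peak belongs in the total. Native and labeled 6'-OH-BDE 100 both turn partly into an unidentified OH-pentaBDE that elutes just ahead of the parent, and accelerated solvent extraction promotes the change. For that compound, you add parent and product areas in each channel before taking the ratio. Extending this to another congener is justified only when extracted spikes show the same behavior.

Your label went through the whole extraction and still gives one peak. If your analyte were converting into the earlier compound, the label should produce a matching early peak. The extra native signal is therefore something else, possibly another OH-tetraBDE, and ordinary isotope dilution applies.

1. Find the labeled peak in each injection, since sediment matrix can shift retention.
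2. Accept the native peak at that time if it also shows the confirmation transition.
3. Calculate R = native area/labeled area for standards, blanks and samples.
4. Fit your six levels to R = a × (native/labeled concentration ratio) + b.
5. Calculate C = [(R − b)/a] × M/W, where M is the label added in ng and W is the dry mass in g. Your M/W is 2/5, or 0.4 ng/g.
6. Check the blanks for contamination, and use the native matrix spikes to assess accuracy.

Report the concentrations with both absolute label recovery and label-corrected spike recovery. You can note the earlier peak as unidentified, but leave its area out of the calculation.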